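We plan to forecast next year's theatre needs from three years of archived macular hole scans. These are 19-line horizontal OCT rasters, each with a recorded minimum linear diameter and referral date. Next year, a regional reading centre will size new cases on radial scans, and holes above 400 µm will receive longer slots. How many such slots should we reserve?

This forecast carries a threshold from measurements along one axis to measurements across many. Wherever objects are elongated and variously oriented, the first kind runs smaller, so fewer cross the line.

Simply counting archived holes above 400 µm will therefore leave you short of long slots.

The centre will measure the narrowest gap in the widest meridian, which horizontal scans miss about three quarters of the time. Add 45 to 50 µm to the archived values and recount, remembering that readings of about 360 to 400 µm more likely belong in the large group. Keep the raw count alongside, since individual differences are considerable. The offset comes from limited evidence, so scan some current patients both ways, calculate your own mean radial-minus-horizontal difference, and use that to settle the booking.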